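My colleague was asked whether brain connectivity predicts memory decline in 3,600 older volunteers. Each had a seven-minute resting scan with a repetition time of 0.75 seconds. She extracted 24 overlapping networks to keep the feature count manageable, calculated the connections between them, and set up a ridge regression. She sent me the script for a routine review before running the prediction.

Refit with 100 and 150 modes in stochastic PROFUMO before predicting anything. With only 24, parts of a network that fluctuate differently must share a time course, which probably feeds false edges into the regression. A larger fit preserves the broad networks while giving those parts their own overlapping modes. Expect sparser connectivity and much closer agreement between volunteers, even from seven minutes. Do confirm that the added modes contain real signal in group and individual maps. Classic PROFUMO may leave only about 40, and the stochastic version is no guarantee by itself.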